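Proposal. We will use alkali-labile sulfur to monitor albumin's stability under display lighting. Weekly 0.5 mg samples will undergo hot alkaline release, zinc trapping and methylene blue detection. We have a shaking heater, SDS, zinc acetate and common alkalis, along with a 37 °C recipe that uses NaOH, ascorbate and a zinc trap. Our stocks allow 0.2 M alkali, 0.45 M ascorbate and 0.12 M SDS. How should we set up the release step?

Review. Adapting that recipe could carry a bulk ingredient into every tube without anyone testing its contribution. When a substance swamps the reactants, properties that are normally negligible can decide the outcome. In DNA transfer into wall-free Ilyonectria fungi, even the stabilising sugar matters: sorbitol almost fails where mannitol succeeds, for no known reason.

The ingredient to question here is ascorbate. It sounds protective, but 0.45 M greatly diminishes the sulfide obtained from albumin in NaOH at 80 °C. This too is unexplained. Including it would understate the starting content and leave less signal with which to follow deterioration.

I recommend using no reductant, as the release does not depend on one. Take each sample in 50 µL and add 100 µL of 0.4 M trisodium phosphate, 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate. Phosphate is more consistent than NaOH, which matters in a weekly series. The zinc must precede heating, or about 80% of the signal is lost. Shake the capped tubes at 95 °C for 45 minutes, which is within albumin's plateau.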